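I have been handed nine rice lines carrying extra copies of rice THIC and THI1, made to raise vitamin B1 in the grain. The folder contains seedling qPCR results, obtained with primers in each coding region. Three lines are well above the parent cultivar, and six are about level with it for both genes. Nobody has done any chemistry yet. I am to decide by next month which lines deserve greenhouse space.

What did those primers count? They amplify native and introduced copies alike, so a fall in one could hide a rise in the other. Arabidopsis carrying both transgenes can have ordinary totals with over ten times the usual free thiamin, apparently because the native genes are turned down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, but THI1 can fall without one, so I cannot trust either total. I don't know that rice does this, but the six lines stay until I have checked.

I need primers in a transcribed region unique to each construct, giving no signal in the parent. I will scale those signals to a weak, confirmed overexpressor and never subtract them from totals scaled to the parent. A native-only untranslated region will test repression directly.

From the same seedlings, harvested at one hour, I will measure free thiamin, its monophosphate and TPP by LC–MS/MS, reporting free thiamin separately from their sum. I will suspect silencing only where transgene transcript is absent and metabolites match the parent. Grain will need its own measurements.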